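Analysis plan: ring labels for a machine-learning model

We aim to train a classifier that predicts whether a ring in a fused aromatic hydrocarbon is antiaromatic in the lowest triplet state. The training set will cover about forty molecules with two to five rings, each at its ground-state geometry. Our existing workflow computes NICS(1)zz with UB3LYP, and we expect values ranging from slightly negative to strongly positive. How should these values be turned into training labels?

We will not label rings from the UB3LYP sign alone, since the classifier could learn one method's verdict on borderline rings. In vertical triplet naphthalene and anthracene, UB3LYP exceeds full π-space CASSCF by about 10–30 ppm, even without appreciable spin contamination. This changes the label of anthracene's outer rings without showing which method is right. For our other molecules, it is a risk to check individually.

1. Every molecule will receive UB3LYP-GIAO and UHF-GIAO calculations at one geometry and basis, and both values will be stored.
2. Rings that are clearly positive in both will be labeled antiaromatic, and those clearly negative in both will be labeled aromatic.
3. Rings with opposite signs, or either value near zero, will be labeled method-dependent. We will also record their isotropic NICS(1).
4. Where affordable, those rings will receive a third opinion from state-optimized full π-space CASSCF-GIAO, with matched geometry and basis and only the orbital shielding contribution.

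We will apply no constant offset, because the gap varies with ring and molecule. The classifier will be trained with method-dependent rings as a separate category.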